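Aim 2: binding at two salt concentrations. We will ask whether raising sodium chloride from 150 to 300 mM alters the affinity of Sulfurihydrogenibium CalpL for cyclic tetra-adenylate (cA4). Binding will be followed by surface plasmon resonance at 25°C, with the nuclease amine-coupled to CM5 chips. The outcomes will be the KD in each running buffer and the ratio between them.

We will lower the immobilisation density until the cA4 KD plateaus in each buffer, and compare only plateau values. A single dense surface understates this affinity about 50-fold, because adjacent CalpL molecules form an active nuclease and a 1:1 fit attributes the release of cleaved ligand to dissociation.

Separate NHS/EDC-activated surfaces will receive 1000, 500, 250, 125, 62.5 and 31.25 nM protein in pH 5 acetate, followed by 1 M ethanolamine, pH 8, for 7 min. The comparator will be 2′F-cA4, whose KD does not depend on density, with its resistance to cleavage confirmed by HPLC.

Each ligand will be injected in single-cycle mode at eight concentrations increasing threefold to 189 nM, with 120 s association and 600 s dissociation at 30 μl/min. Double-referenced curves will be fitted 1:1, and KD will be plotted against immobilisation level. We will extend the dilutions if the cA4 value is still declining.

For each buffer, we will tabulate the cA4 plateau beside the analogue's KD, and we will calculate the salt effect as the ratio of the two plateaus.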